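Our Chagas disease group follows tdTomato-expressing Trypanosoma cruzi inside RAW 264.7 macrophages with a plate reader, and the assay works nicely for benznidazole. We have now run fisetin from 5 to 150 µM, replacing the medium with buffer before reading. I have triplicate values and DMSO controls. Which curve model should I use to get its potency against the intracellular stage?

What stands out is that fisetin is a flavonol aglycone, dosed into tens of micromolar. In macrophages it can produce red background that outlasts washing and blank subtraction, concealing inhibition. Fit a logistic curve to microscope counts instead. Stain parallel slides with Diff-Quik, score 200–500 macrophages per culture, and calculate burden as percentage infected × mean amastigotes per infected cell. Inhibition is 100 × (1 − treated burden/DMSO burden). The evidence is limited and comes from Leishmania, so read washed, fisetin-treated, uninfected cells at each dose, keeping fluorescence only where they match uninfected DMSO controls.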